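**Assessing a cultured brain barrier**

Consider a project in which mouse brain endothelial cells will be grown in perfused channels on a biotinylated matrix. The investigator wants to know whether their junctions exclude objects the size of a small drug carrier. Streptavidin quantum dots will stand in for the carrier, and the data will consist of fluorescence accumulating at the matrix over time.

A large probe is not necessarily a strict test of junctions. In unstimulated rat microvascular endothelium, 15–20 nm streptavidin dots yield approximately four times the apparent permeability of the smaller avidin. This is known for one cell type and one formulation, without fluid flow across the wall. In mouse brain cells it is a possibility to check.

A practical starting point is to assess junctions with FITC-avidin, adding phycoerythrin-NeutrAvidin as a larger probe. Perfuse each separately and calculate

P = (accumulation slope ÷ luminal intensity) × (channel volume ÷ wall area).

Then map the deposits onto cell outlines. In the rat system after platelet-activating factor, avidin follows junctions, the larger protein marks three-cell corners, and dots cover cell bodies.

The dot pattern does not establish transport, because adhering or internalized particles could also produce it. A claim of crossing needs signal that persists after intact, protease-free cell removal, with controls for leftover membrane, coating loss and dot loss. Even that leaves the route undetermined.

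Base the verdict on junctions on the two proteins, and tabulate dots separately as apparent permeability.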